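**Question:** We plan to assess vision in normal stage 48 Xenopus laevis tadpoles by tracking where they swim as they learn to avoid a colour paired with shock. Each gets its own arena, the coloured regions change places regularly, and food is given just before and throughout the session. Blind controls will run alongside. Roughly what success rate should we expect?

**Best answer:** People will ask whether the animals could just memorise a safe corner, but moving the colours takes care of that.

A subtler issue is that you infer sight from behaviour. A capable animal fails such a test if it lacks anything else that the behaviour requires. When tadpoles are scored for following a rotating pattern, satiated ones often seem to swim too little to show a direction, so vision is underestimated. That test calls for about 24 hours without food.

Yours, however, is avoidance training, where practical experience runs the other way: fed tadpoles perform well, and hungry ones fail to learn. As a rough guide, expect three quarters of the normal animals to learn, and very few blind ones. Go ahead, feeding directly before training and keeping food in every arena throughout.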